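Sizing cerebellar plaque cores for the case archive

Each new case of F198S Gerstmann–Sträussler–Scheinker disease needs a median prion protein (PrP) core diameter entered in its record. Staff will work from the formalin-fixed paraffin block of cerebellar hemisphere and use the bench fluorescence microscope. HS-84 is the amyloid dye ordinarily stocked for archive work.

1. Use thioflavin S for these blocks, because HS-84 and pFTAA show only rims and leave the cores unlit.
2. Verify cores on the next section with formic acid pretreatment and 3F4. This antibody recognises mid-region PrP, whereas terminal antibodies miss cores.
3. Immunostain another adjacent section for amyloid-β. It is the suspected source of rim fluorescence, so even tau-free tissue does not justify calling that signal PrP.
4. Size verified cores with the amyloid-β pattern as a guide, since thioflavin S can light rims too. Log rims separately.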